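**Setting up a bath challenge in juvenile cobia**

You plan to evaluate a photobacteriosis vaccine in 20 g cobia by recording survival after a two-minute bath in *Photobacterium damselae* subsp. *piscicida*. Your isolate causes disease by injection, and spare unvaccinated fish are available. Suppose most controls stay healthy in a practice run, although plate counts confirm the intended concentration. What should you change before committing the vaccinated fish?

The usual response is a stronger bath, which assumes that the number of bacteria is what limits disease. In 10 g yellowtail kingfish, the limit is entry, because this bacterium passes poorly through skin and mucus. Two-minute baths kill some intact kingfish, but survival remains relatively high and follows no consistent trend from 10⁴ to 10⁷ colony-forming units per mL. A small tail cut makes mortality dose-dependent. That benefit is known for one isolate in kingfish of that size, so check whether it applies to your cobia.

1. Obtain ethical approval for a pilot that includes wounding.
2. Assign small groups of unvaccinated cobia to be cut or left uncut, and house them in separate tanks.
3. Anesthetize both groups identically. Give each fish in the cut group one 1–2 mm scalpel cut on the tail.
4. Bathe both groups for two minutes at your highest planned concentration.
5. Record disease and confirm it by culture.

If the uncut cobia develop enough disease, an ordinary bath will do. If only the cut fish do, entry limits your model too.

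Should wounding be unacceptable, use intraperitoneal injection and titrate it, since low doses can give poor agreement between tanks and a high dose can kill even vaccinated fish. Cutting and injecting both bypass the skin, so either can miss protection that acts there.

Let the pilot settle the route. Where only cut cobia become sufficiently diseased, adopt the cut, run a dose series in cut, unvaccinated fish from the trial cohort, and take your challenge concentration from that series.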